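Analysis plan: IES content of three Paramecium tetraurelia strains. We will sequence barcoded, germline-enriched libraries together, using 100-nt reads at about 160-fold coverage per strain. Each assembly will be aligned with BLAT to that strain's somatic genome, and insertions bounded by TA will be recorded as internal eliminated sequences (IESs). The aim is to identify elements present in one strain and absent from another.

Before scoring any absence, map each strain's reads directly to its somatic genome. The contig route misses about 5% of IESs, including pairs separated by one or a few retained bases, so a missing call cannot establish a strain difference.

Flag positions with more than 15 alignment ends, depth under 300-fold and over 500 bp to a scaffold end. Do not select for TA, but check that about 99% contain it.

Follow a few dozen flagged sites lacking contig calls through assembly, masking, alignment and filtering, alongside simulated pairs and matched single IESs. Pairs may vanish during assembly or masking, or align as one insertion that the filter discards.

Where tracing shows merging and rejection, try dividing the insertion into two TA-bounded deletions, each at least 26 bp, whose removal around a retained spacer reproduces the somatic sequence exactly. Adopt this only after it recovers test pairs, preserves singles and has sampled splits confirmed by spanning reads. Try local reassembly where contigs lack the site.

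Any locus supported only by reads will be scored as a candidate in that strain and excluded from the absences.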